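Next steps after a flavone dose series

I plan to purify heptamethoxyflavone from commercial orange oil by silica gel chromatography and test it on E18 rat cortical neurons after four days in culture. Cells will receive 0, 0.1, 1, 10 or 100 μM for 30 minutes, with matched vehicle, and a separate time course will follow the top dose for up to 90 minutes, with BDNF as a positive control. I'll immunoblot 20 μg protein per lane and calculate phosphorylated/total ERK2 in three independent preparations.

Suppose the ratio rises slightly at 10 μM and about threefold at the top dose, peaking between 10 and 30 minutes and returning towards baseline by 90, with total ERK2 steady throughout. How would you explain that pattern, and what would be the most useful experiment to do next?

The blot reports the fraction of ERK2 phosphorylated at its activation loop, which reflects the balance between MEK and phosphatase activity. With total ERK2 steady and vehicle matched, an inactive preparation would give a flat ratio, so a threefold rise represents real phosphorylation.

Injury can also activate ERK, and 100 μM is a high concentration. Equal protein loading could conceal some cell loss, so steady total ERK2 does not prove viability. However, toxicity would have to develop within minutes and produce a signal that then subsides despite continued exposure. Damaging stress more often gives sustained activation or a collapse below baseline. An early peak, a return towards baseline and a small response at a tenfold lower dose fit regulated signalling better.

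Related flavones from orange oil could co-elute on silica. At a few percent of the preparation, though, a contaminant would be present at only a few micromolar and would need to be far more potent than its close relative. Routine HPLC and NMR characterisation should suffice.

The best explanation is that heptamethoxyflavone causes concentration-dependent, transient activation of the ERK pathway, ended by phosphatases and negative feedback. The most useful next experiment is to give 100 μM for 10–30 minutes with and without pretreatment with a MEK inhibitor such as U0126, blotting for phosphorylated ERK2 and CREB, with BDNF as the control. Loss of both responses would show that the signal requires MEK and reaches a downstream target, after which TrkB, PKA or NMDA receptor inhibitors could locate its origin.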